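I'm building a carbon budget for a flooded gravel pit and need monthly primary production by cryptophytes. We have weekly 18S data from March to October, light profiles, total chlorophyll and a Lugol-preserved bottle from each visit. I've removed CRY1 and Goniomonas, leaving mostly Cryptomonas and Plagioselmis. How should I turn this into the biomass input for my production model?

Most people would apportion chlorophyll by those filtered reads, but that could credit production to heterotrophs. Cryptophytes without visible plastids apparently hide within photosynthetic genera even after your exclusions. Instead, settle the Lugol samples and count and measure chloroplast-bearing cryptophytes. Sum concentration times mean cell volume over taxa, convert that biovolume to carbon, and use it as your input. No fixed factor can repair the reads, because the plastidic fraction changes seasonally. The evidence is limited, so check locally by scoring probe-labeled cryptophytes in new samples for chloroplast fluorescence.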